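A measurement can be suppressed by substances that arrive with the target. Blood extracted with dichloromethane reads low in an enzyme assay for oxidised glutathione, probably because some solvent remains and inhibits the enzyme. Octanol, which barely dissolves in water, largely avoids the loss.

Peptides from immune HLA molecules can likewise yield fewer mass spectrometry identifications after routine desalting, probably in part because detergents and polymers accompany them and hinder ionization. In each case, handling seems to affect how much interference reaches the measurement.

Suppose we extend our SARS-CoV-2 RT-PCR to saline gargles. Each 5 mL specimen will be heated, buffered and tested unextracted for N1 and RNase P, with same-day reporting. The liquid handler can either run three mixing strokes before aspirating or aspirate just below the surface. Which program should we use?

The programs send different parts of a raw specimen into the reaction, and so potentially different doses of inhibitor. Oral debris may stand in for the solvent or detergent, delaying amplification until weak positives are missed. Resuspension can do this in saliva, although reports conflict, and gargles need their own check. Because debris sinks, start with surface aspiration.

1. Mix at buffering, then leave tubes upright for at least five minutes.
2. Transfer supernatant only.
3. Before reporting results, compare both programs on individual negative gargles spiked before heating.
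4. Extract doubtful negatives. Even settled saliva can lose viral signal while RNase P amplifies normally.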